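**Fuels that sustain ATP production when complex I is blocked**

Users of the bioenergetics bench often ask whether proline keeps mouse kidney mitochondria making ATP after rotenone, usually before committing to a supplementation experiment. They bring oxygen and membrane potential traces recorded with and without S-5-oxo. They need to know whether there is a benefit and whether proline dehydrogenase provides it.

1. **Repeat the inhibitor control with tetrahydro-2-furoic acid (THFA).** It inhibits proline respiration in kidney and liver alike. S-5-oxo at 10 mM acts in liver but barely alters kidney respiration, so it can make a real enzyme-dependent benefit look nonspecific.
2. **Establish the dose.** Use 2, 5 and 10 mM THFA with 2 mM ADP and a constant 5 mM proline, because proline competes with it. Other fuels would obscure the response.
3. **Verify the block locally.** Published support is limited to one laboratory. Compare matched inhibitor doses in permeabilized mitochondria by the 2-aminobenzaldehyde assay, and include liver respiration as the S-5-oxo positive control.
4. **Add ADP, rotenone and proline, followed by oligomycin, while recording potential.** Hyperpolarization means ATP synthase was making ATP. Depolarization means it was running backward.
5. **Run this again with THFA, and separately with glutamate replacing proline.** THFA should erase the benefit. Glutamate, a downstream product, should fail to reproduce it.
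6. **Credit proline dehydrogenase if both controls pass.** Persistence under S-5-oxo is no reason to cancel the follow-up, although intact animals need their own validation.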